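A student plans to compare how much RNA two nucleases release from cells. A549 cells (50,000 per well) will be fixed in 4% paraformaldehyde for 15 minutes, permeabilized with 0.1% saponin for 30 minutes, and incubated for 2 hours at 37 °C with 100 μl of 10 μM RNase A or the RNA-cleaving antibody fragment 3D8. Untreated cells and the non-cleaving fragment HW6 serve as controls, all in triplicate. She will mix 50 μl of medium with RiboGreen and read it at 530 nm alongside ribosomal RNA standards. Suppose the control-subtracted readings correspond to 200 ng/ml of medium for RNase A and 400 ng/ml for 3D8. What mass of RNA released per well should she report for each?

She cannot report a mass of released RNA for either enzyme from these readings. Multiplying by the 0.1 ml in each well gives 20 ng for RNase A and 40 ng for 3D8, but these are only ribosomal RNA equivalents of fluorescence. They do not show that 3D8 released twice as much, or even that it released more.

RiboGreen becomes fluorescent by binding to nucleic acid chains. Free nucleotides and very short oligonucleotides give little or no signal, so standards made from intact RNA apply only if the released material is still reasonably long. Here, the enzymes stay in the medium and keep cutting what they release.

For RNase A, the loss will be severe. A concentration of 10 μM is about 140 μg/ml, or 14 μg per well, while 50,000 cells contain very roughly 1 μg of RNA. The enzyme cuts after pyrimidines, and two hours at 37 °C is ample to reduce soluble RNA mostly to pieces one to a few nucleotides long. It could therefore release most of the cellular RNA and still give a small reading. As a much slower nuclease, 3D8 probably leaves longer fragments that stain better, so the true ranking could be reversed. Subtracting the untreated or HW6 readings removes background but cannot restore this missing signal.

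To measure mass, she should use a method that counts the products whatever their length, such as digesting the supernatants completely to nucleosides and quantifying the ribonucleosides by LC-MS against standards. She could also incubate a known amount of her ribosomal RNA with each enzyme under the same conditions to see how much fluorescence is lost, although that would not give an exact correction for the cell samples.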